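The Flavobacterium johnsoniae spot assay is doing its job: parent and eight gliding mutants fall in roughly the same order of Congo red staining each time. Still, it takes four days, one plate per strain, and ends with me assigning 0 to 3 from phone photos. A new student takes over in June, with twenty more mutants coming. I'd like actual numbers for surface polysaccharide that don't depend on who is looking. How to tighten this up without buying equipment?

I'd switch to a Congo red depletion assay, assuming you have a spectrophotometer or plate reader. Wash overnight cultures and resuspend equal biomass, starting around OD600 2, in 1 mL PBS containing 40 µg/mL dye. Mix for 30 minutes, pellet, and read the supernatant at 490 nm.

Use a standard curve to report micrograms bound per OD unit. Run three independent cultures, with the parent, dye alone and cells without dye each time. Adjust biomass until the parent removes about half the dye.

Before June, check that your nine strains reproduce their plate ranking. If they don't, compare colony counts with and without dye against the parent's. Gliding mutants often have altered envelopes, so Congo red may inhibit some, leaving misleadingly pale spots. If so, favour the liquid assay. If growth is unaffected, keep the plates and measure spot colour in Fiji, using fixed lighting and camera settings. Congo red also binds proteins, so confirm key mutants by phenol-sulfuric assay on extracted surface material.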